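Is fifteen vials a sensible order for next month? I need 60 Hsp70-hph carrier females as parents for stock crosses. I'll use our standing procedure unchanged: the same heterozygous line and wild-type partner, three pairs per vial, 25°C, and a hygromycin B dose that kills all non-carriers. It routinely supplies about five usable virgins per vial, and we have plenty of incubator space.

Best answer: You needn't allow for escapers, given that your dose kills every non-carrier.

What catches the eye is reliance on an inducible promoter's background activity, which can leave carriers vulnerable, probably through insufficient expression. With Hsp70, that background can do for G418, puromycin and blasticidin yet fail for hph. A new line would call for calibrating dose with and without 30-minute, 37°C shocks on days 1, 3, 5 and 7.

You may well be losing carriers. But that spoils a forecast only when the forecast assumes that they live, and your five virgins per vial are counted after selection under identical conditions. Any deaths are already in the figure. Sixty divided by five is twelve, so order your fifteen, which includes three spares, and run the procedure as usual.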